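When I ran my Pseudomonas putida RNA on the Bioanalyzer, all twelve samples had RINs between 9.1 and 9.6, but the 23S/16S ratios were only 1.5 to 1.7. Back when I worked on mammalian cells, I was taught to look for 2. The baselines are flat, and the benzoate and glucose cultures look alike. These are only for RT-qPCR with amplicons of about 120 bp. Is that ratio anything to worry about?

No, those ratios are normal for intact bacterial RNA. The benchmark of 2 comes from mammalian 28S and 18S rRNA. Bacterial 23S and 16S are closer in size, about 2,900 and 1,500 nucleotides, so even the theoretical ratio is only about 1.9, and good preps commonly fall below it. With RINs above 9, flat baselines and no difference between carbon sources, your RNA is better than it needs to be for 120 bp amplicons.

Go ahead with reverse transcription, using the same amount of RNA for all twelve samples. The Bioanalyzer won't reveal traces of genomic DNA, so treat with DNase if you haven't already and include a no-RT control for each sample. Those should stay flat or cross at least five cycles, and preferably ten, after the matching cDNA.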